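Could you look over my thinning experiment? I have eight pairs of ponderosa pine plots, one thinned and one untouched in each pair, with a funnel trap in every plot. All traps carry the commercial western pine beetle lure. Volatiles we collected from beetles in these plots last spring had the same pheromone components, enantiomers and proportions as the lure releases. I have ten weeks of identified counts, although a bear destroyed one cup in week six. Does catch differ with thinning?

The usual approach is to accept the commercial lure and compare the counts, and its weakness is that the product may not resemble what local beetles emit. Where populations differ in their pheromones, even an established bait can catch poorly, and it pays to test locally based blends with and without the classic ingredient. Your spring collections settle that question, because your beetles and your lure give off the same blend. Keep the bait and analyze the experiment as designed.

First, remove week six from both plots in the pair the bear visited, so that their trapping effort stays equal. Then total the western pine beetles in each trap.

Fit count ~ thinning + (1 | pair) as a Poisson mixed model, switching to a negative binomial if the counts are overdispersed. Compare it by likelihood ratio with a model lacking thinning. Exponentiate the thinning coefficient and its confidence limits to report the ratio of catches.

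Describe the result as an effect on trap catch, since conclusions about tree mortality would require a survey of the trees.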